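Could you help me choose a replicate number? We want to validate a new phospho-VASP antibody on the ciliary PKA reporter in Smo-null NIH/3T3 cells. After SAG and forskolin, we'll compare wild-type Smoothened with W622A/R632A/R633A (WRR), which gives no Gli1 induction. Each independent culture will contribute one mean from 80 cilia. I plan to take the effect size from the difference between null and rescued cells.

Treating cilia as independent replicates would be the usual worry, but your culture means avoid it. The weak point is borrowing an effect size because two samples fail the same downstream test. They may still differ completely at an earlier step.

Null and WRR cells both lack Gli1 induction, but your antibody sees ciliary phosphorylation. The real contrast could be near zero, so no practical replicate number would suffice, and you might reject a good antibody.

WRR can suppress this reporter even though it cannot drive transcription. Nobody knows why, and not every lab's results agree, so run a pilot with your established antibody. Include null, wild-type, WRR and A635S cells, match ciliary Smoothened among the expressing lines, and measure Gli1 mRNA separately. A635S, built to turn the pseudosubstrate into a substrate, is the mutant expected to suppress less. Calculate replicates from its measured difference from wild type and the variation between cultures, since its effect may be smaller than the null's.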